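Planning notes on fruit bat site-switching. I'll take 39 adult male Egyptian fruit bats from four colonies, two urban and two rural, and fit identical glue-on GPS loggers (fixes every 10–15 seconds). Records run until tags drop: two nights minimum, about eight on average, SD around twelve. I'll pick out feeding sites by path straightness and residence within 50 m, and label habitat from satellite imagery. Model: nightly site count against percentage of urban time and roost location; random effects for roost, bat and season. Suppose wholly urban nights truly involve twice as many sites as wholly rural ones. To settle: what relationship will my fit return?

A mean of eight nights with an SD of twelve implies many short records and a few long ones, totalling roughly 310 nights. Brief records could be unrepresentative, for example if bats behave oddly after tagging. However, the response is a nightly count, which does not accumulate with tracking duration, and the bat effect limits the influence of long records. Even if a quarter of nights were disturbed by 30%, all in one habitat, its mean would shift by only about 8%, against a true difference of 100%. Identical tags give little reason to expect even that asymmetry.

Resolution could also hide sites. A feeding stop of a few minutes yields roughly 10–30 fixes, and GPS error of about 10 m sits well inside 50 m, so few stops should be missed. Neighbouring trees will merge, but erasing the effect would require losing half the urban sites and no rural ones, which is unlikely for bats ranging over kilometres.

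The fit should therefore return a positive relationship, with roughly twice as many sites at 100% urban time as at 0%. With a log link, that is about 0.007 per percentage point. Roost location overlaps with urban time and will widen the interval, but should add little once actual habitat use is included.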